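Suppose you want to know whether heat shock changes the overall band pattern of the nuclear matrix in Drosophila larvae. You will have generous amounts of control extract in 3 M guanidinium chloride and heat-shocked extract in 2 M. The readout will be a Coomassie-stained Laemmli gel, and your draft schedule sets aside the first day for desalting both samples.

**1. Is the desalting day necessary?**

No. Guanidinium precipitates dodecyl sulfate in the wells, but abundant fly matrix extracts still give usable patterns when handled as follows.

**2. What should you do instead?**

Add 20 μl of 8 M guanidinium chloride per 100 μl of heat-shocked extract to reach 3 M, since mismatched salt can distort lanes. Correct the protein loads for this dilution. Boil 100 μl of each sample with 25 μl of 5× Laemmli buffer and load. Apply 80 V until the aggregate has formed and the dye has moved into the stacking gel. With the power off, flush the wells and change the gel compartment's buffer, then finish normally.

**3. Why does protein get through, and does the reason matter?**

Probably SDS-coated protein enters early and leaves the precipitate behind, but this explanation is untested. Alternatively, much is washed away and the large input hides the loss. Measuring amounts would therefore require a recovery check. Either explanation permits a qualitative comparison, so load directly and flush.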